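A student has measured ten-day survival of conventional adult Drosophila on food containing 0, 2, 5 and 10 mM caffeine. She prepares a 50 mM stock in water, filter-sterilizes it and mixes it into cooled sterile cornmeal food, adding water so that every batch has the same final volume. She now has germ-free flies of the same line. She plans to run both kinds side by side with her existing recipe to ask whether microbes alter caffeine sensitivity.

**Question 1. When does a feeding recipe need its solvent reduced for germ-free flies?**

It needs reducing when it relies on a DMSO level tested only in conventional flies. At 2.5%, DMSO can itself kill germ-free adults, and a solvent-free control cannot restore the spoiled dose-response curve. Such assays should start at about 0.25% or less, with the vehicle checked in each microbial condition, including any recolonized group.

**Question 2. Does this student need to change her recipe?**

She does not. Her caffeine is dissolved in water, and every batch is equally diluted. There is no DMSO exposure to reduce, and her zero-dose food already serves as the vehicle control. She should proceed as planned.

**Question 3. How should she run and interpret the assay?**

For each 100 mL of finished food, she adds 0, 4, 10 or 20 mL of stock, making each addition up to 20 mL with water. She counts deaths daily in replicate vials, keeping the sexes separate. She then estimates caffeine's effect against each microbial group's zero dose and compares the two effects.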